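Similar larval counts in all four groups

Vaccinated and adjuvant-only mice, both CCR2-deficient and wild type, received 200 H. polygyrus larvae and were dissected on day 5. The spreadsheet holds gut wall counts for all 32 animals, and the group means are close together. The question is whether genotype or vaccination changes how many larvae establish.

Most people would first fit genotype, vaccination and their interaction, and that is correct here. Unvaccinated CCR2-deficient mice can be lost to intestinal bleeding when larvae leave the wall around days 7–9, which undermines later counts. These animals were all collected on day 5, before that injury, so no group has been thinned by deaths. Run the full model and report effects with confidence intervals. Read the result as establishment only. Similar counts are expected this early, even with a vaccine that later clears the worms.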